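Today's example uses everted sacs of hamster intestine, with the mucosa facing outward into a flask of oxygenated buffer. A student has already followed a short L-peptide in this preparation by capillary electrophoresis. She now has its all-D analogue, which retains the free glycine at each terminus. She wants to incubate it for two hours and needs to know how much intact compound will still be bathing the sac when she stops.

Start by doubling the half-life of her L-peptide, and use that as the working value for the analogue. Why so little credit for all those D-residues? Glycine is its own mirror image, so the terminal residues have not changed. Brush-border peptidases can still clip them off, even with a D-residue next door, and an everted sac puts those enzymes directly in the bath.

The surviving fraction is 2^(−t/half-life). Suppose her L value were 20 minutes. She would plan on 40, and two hours would leave one eighth. Halving and doubling that estimate gives roughly 2% to 35%, so she should calibrate down to about 1%. Assuming full survival would put her about eightfold too high.

She must also resolve the products missing the first glycine, the last glycine and both. The biggest product peak may now be a different fragment.

Evidence for the doubling is limited, and other laboratories have had mixed results. She should therefore sample a pilot sac several times over 80 minutes and see whether fragments rise as the parent falls.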